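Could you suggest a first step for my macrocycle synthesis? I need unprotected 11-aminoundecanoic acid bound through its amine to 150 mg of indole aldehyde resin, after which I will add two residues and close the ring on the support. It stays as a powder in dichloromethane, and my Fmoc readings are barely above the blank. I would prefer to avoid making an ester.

Use 3:2 acetic acid/methanol with plenty of 3 Å molecular sieves. Trimethyl orthoformate looks better suited to acid, but expect roughly a third of the loading. Evidence is thin, so check by Fmoc release.

Dissolve 20 equivalents of amino acid in 7.5 mL of glacial acetic acid. Shake with the resin, 5 mL of anhydrous methanol and 5 g of sieves for 18 hours at 37 °C. Decant the suspension off the sieves, then reduce with 30 equivalents of methanolic NaBH3CN for 18 hours at room temperature. Vent in a hood (hydrogen, HCN) and segregate cyanide waste.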